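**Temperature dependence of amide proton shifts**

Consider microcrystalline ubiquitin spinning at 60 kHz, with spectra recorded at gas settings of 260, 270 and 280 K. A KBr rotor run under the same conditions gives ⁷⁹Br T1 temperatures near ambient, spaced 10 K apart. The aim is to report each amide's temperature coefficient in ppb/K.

Matching the settings validates nothing. Near ambient, T1 is weakly sensitive: it can exaggerate a span by half and differ from KBr's shift thermometer by about 10 K. At each setting, also measure the drift-corrected bromine shift: T = T_ref − (δ − δ_ref)/0.025, anchored at a known temperature under slow spinning. Then run sealed neat methanol: T = 409.0 − 36.54Δ − 21.85Δ² (180–330 K), where Δ is the peak separation. Shifts are in ppm. Adopt methanol if another method supports its span within 2 K; otherwise, report coefficients on every scale. Laboratories' findings vary, so check your probe.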